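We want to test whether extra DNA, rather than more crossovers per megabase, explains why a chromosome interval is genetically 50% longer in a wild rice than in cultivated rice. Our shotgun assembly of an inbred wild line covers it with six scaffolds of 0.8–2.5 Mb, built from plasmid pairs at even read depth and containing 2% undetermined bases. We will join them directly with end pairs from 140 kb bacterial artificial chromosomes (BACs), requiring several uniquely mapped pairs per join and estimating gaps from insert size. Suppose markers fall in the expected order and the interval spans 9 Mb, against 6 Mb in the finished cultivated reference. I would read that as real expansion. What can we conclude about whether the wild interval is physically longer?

The excess to be explained is 9 − 6 = 3 Mb, so the test is whether assembly error could supply that much.

Six scaffolds require five joins. Each is spanned by BACs of about 140 kb, so the gaps together can contribute at most about 0.7 Mb, and their estimation error should be much smaller. Undetermined bases contribute another 2%, or roughly 0.18 Mb. Even shrinking every gap to zero leaves about 8.1 Mb of sequence.

That sequence could mislead if it were counted twice. Separately assembled haplotypes are unlikely in an inbred line, and megabases of false duplication would halve the local read depth, contrary to the even coverage. Neighbouring scaffolds might instead interleave, with one fitting into another's gaps, but 2% undetermined bases leaves far too little room. Collapsed repeats would shorten the wild assembly and so understate the difference.

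The sequence could also belong elsewhere. However, several uniquely mapped pairs per join guard against chimeric clones and repeat-driven links, and marker order independently supports the arrangement. A foreign block hidden within a scaffold would need false joins at both ends while disturbing no marker, and such blocks would have to total over 2 Mb. The cultivated reference is finished, so an omission of that size is not a credible explanation either.

Finally, the physical ratio of 9/6 = 1.5 matches the genetic ratio, implying about the same average crossover rate per megabase. Length alone does not show where those crossovers fall, or whether the wild lineage gained DNA or the cultivated lineage lost it.

The joining can proceed as planned. The stated result would support a wild interval that is physically longer by about 3 Mb, enough to account for its longer genetic map without a higher average crossover rate.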